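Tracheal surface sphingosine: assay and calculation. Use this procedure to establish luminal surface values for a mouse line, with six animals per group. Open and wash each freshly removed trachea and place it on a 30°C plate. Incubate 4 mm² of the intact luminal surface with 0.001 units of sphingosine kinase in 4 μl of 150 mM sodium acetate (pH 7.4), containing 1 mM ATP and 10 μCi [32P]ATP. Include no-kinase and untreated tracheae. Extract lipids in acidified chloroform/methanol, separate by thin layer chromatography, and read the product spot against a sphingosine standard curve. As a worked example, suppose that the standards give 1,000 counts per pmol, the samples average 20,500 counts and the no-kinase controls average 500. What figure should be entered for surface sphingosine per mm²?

The kinase is applied to living epithelium, so calling the result a surface value depends on the reaction staying outside the cells. Could internalised enzyme label intracellular sphingosine? Both the kinase and the labelled ATP would have to reach it in quantity. A protein of tens of kilodaltons and a highly charged nucleotide do not readily cross intact membranes. Endocytosis at 30°C would take up only a tiny fraction of the 4 μl drop during a short incubation, and any labelled ATP reaching the cytosol would be diluted in millimolar unlabelled ATP. Uptake is therefore too small to alter the figure, and no correction is needed.

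Subtract the no-kinase background from the sample mean: 20,500 − 500 = 20,000 counts. At 1,000 counts per pmol, this corresponds to 20 pmol of sphingosine, which is divided by the 4 mm² assayed. Calculate each animal in the same way to obtain the standard deviation for the six, and enter a mean surface sphingosine of **5 pmol/mm²**.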